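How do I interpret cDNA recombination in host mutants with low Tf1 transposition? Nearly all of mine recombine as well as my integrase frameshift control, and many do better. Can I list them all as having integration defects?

Not yet. Integrase protein boosts recombination without catalysis, and your mutants encode it while the frameshift does not. Compare them with several stable, integration-dead active-site mutants instead. Divide each host mutant's recombinants per viable cell by those controls' mean, and look for ratios near one or higher.

Expect the catalytic controls at roughly two-thirds of wild type, though few alleles underpin that figure, so measure yours. The frameshift falls below half. A mutant that only matches it is about a third short, which suggests trouble before integration or in recombination itself.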